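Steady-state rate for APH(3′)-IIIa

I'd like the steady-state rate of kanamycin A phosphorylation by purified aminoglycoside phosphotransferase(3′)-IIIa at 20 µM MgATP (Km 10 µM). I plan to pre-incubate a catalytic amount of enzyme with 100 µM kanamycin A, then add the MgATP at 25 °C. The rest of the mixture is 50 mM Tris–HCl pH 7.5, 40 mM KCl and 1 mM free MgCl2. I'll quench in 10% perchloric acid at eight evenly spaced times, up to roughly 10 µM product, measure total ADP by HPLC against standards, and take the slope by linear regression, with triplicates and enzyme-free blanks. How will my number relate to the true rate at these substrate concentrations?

Let's follow the tube to our last time point. Kanamycin has only fallen to 90 µM, but ATP has halved. With a Km of 10 µM, the rate drops from 0.67 to 0.50 of Vmax. Averaged over the run, we get about 0.59, so depletion alone costs us roughly 11%.

Now we add the ADP, which nothing removes. By the end it equals ATP in concentration and competes for the same site. To ignore it, we would need an inhibition constant of around 100 µM or more. But this enzyme holds ADP well, with its slow release limiting turnover, so a value near the ATP Km is more plausible. If we assume 10 µM, the final rate is 0.33 of Vmax, half the starting rate, and the average is about 0.48. Eight points on that gentle curve can still look convincingly straight, and enzyme-free blanks won't correct it.

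Our slope will therefore underestimate the true rate, by roughly 20–40% for inhibition constants of 20 to 5 µM. We should stay below about 1–2 µM ADP, with much less enzyme than product and a free intercept, or use pyruvate kinase/lactate dehydrogenase coupling to remove ADP and regenerate ATP.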